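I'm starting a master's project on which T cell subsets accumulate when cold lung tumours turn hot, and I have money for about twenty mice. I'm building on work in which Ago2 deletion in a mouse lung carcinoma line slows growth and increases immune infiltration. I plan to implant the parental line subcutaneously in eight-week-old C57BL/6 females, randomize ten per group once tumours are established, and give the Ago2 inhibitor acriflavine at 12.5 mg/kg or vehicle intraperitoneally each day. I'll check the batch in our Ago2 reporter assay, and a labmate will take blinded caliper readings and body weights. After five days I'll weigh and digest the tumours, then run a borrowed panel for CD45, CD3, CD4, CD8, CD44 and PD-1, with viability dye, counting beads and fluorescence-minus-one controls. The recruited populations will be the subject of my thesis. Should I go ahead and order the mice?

Your thesis depends on there being recruited T cells to study, and that is the least secure part of the plan. Deletion removes Ago2 from the tumour cells alone, completely and from the moment of implantation. Acriflavine would inhibit it partially, throughout the mouse, for five days in an established tumour. It also inhibits HIF-1 and intercalates into DNA, so it could slow growth without attracting T cells, or even restrain their proliferation. Your reporter assay will show that the batch works in culture, but cannot show that this schedule turns a tumour hot. I think there is a substantial risk of spending every mouse on two groups of cold tumours.

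Acriflavine is also strongly fluorescent, giving green emission under violet or blue excitation. Cells that retain it could look positive in channels such as FITC or BV510, or be discarded as dead if your viability dye sits there. Only the treated group would be affected, and fluorescence-minus-one controls made from vehicle or pooled tissue could mislead you. I am unsure how much would survive digestion, but that is easy to measure.

The rest holds up well. Randomization and blinding protect the growth comparison, body weights will flag gross toxicity, and beads with tumour weights let you distinguish more T cells from simply less tumour.

Order only six mice for now, and run three on acriflavine and three on vehicle on your intended schedule. Read an unstained portion of each digest before staining, and move markers out of any channel the drug contaminates. A pilot this small can reveal only a large influx, but that is what your project needs. If T cells per gram clearly separate the groups, commit the remaining fourteen. If they do not, keep that money for comparing the Ago2-deleted line with its parent.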